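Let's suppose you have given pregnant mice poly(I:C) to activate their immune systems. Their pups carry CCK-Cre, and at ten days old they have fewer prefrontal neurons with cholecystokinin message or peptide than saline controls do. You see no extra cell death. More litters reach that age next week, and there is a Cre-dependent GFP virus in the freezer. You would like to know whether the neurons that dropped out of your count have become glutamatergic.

Now, what does that virus need from a cell? It needs enough Cre protein. Cre may outlast transcription, or be supplied by transcription too faint to detect. So a neuron that recently lost cholecystokinin can still turn green, with no reporter allele.

Your first job is therefore to stain for Cre itself, in treated and control pups, at the age you will inject. Pair it with the peptide, and separately with the transcript. For each pup, divide Cre-positive, marker-negative cells by all Cre-positive cells. If treatment raises that fraction while total Cre counts hold steady, your cells are within reach.

Then inject promptly, and check which vector you have. Herpes simplex labels in about three days, whereas AAV takes weeks to peak. Score every green cell for cholecystokinin, GABA and VGLUT1. If you dismiss the marker-negative ones as leak, you throw away the neurons you came for. Measure leak in Cre-negative littermates.

The evidence here is thin and comes from neonatal mice, so let your stain decide. If Cre is gone, inject earlier or use a permanent lineage label.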